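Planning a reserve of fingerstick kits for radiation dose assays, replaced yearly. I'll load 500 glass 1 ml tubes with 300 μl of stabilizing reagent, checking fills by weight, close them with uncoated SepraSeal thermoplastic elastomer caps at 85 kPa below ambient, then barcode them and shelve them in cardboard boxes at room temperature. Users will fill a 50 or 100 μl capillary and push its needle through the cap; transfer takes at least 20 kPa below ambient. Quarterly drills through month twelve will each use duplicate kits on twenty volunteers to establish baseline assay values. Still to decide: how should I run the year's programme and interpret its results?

Air dissolves in thermoplastic elastomers and diffuses through them, even when the cap seals perfectly. With 700 μl of headspace, only about 0.45 ml of air takes the vacuum from 85 to 20 kPa. A cap this size might initially admit very roughly 5 to 20 μl daily, giving a life of weeks to months. The reserve will probably fail before year's end, with later drills giving incomplete draws that could distort baselines. Fill weights won't reveal this.

Before loading all 500, I'll switch to butyl stoppers or barrier-coated caps and measure draw in pilot tubes weekly, then monthly, to set the replacement interval. Baselines will come from freshly evacuated tubes, and short draws will count as kit failures.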